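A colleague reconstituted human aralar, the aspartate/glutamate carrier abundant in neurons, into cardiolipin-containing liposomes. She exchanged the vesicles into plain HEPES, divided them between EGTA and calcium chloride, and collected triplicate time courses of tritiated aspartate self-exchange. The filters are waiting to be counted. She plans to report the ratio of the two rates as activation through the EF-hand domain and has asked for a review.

That ratio cannot establish activation, however large it proves. Her EGTA sample leaves cardiolipin without divalent counter-charge, which in plain HEPES can silence transport until calcium is supplied. She should prepare fresh vesicles with magnesium, retain it in every wash, and compare rates at about 1.5 mM free Mg²⁺ on both sides. Aralar lacking its EF-hand domain should run alongside. If that is stimulated equally, the sensor is not responsible. The suspected cause, unstable vesicles, is inferred from the related carrier citrin, and a leakage assay would test it.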